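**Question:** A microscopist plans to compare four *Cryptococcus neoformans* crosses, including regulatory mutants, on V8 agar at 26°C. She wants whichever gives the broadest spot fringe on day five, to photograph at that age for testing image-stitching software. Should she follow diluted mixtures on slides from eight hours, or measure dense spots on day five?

**Model answer:** A lone late measurement can overlook a lead that is subsequently lost. That causes an error when the final state is used to infer what came before. For example, a mutant without a mating repressor can filament by eight hours but end with a narrow fringe, suggesting the opposite gene function. Reports are inconsistent, so anyone assigning function should check onset and the sparse interior of a thin spread.

This microscopist, however, wants the day-five fringe itself. A cross that starts first and finishes narrow is still the wrong one for her photograph. She should use ordinary spots at matched cell counts, measure them on day five, and choose the broadest.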